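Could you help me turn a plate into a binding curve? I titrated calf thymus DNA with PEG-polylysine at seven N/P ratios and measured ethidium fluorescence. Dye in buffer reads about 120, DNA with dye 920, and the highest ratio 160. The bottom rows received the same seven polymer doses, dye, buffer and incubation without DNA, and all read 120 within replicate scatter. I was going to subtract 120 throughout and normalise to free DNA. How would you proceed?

Every reading in an exclusion assay includes light from unbound ethidium, and the blank has to represent that background as it is in the sample. A dye-only blank fails when the polymer itself dims the dye, as some PNIPAm-containing polylysine copolymers can by roughly a quarter. Too much is then subtracted, and exclusion looks better than it is.

Your bottom rows settle the matter. At every dose, polymer with dye reads the same as dye alone under your sample conditions, so there is no detectable quenching of the background. Go ahead as you intended.

1. Average the replicates at each ratio to obtain S.
2. Calculate relative fluorescence as 100 × (S − 120)/(920 − 120). Your highest ratio gives 5%, corresponding to 95% exclusion.
3. Plot these values and their scatter against N/P, and find where the curve levels out.
4. Run the complexes on an agarose gel to confirm that the DNA is retarded.

Label the axis as relative dye accessibility. If you also want to know how tightly the particles are packed, add a light scattering measurement.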